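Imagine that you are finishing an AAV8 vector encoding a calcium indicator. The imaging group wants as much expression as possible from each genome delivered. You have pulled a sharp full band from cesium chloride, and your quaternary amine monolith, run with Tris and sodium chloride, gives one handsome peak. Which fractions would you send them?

Before choosing fractions, ask what your buffer allows you to see. Some full capsids have the VP1 N-terminus on the outside. They carry the same genome and band at the same density, but they appear to transduce less well. Without magnesium, they mostly travel with your main peak, so shaving its tail accomplishes little.

Now put 10 mM magnesium chloride in both buffers at pH 9.0, and run a linear gradient to about 250 mM sodium chloride. Those particles emerge as a separate, later peak. Leave it out, and neutralize your main pool promptly. You may know magnesium as a stabilizer, but here it controls selectivity. Would 2 mM do? For AAV8, that is unverified.

Resist calling this the deamidated peak. Its deamidation is only slightly higher, and the clearer difference is the exposed terminus, although either could affect activity.

If about a sixth of your genomes elute late, expect at best a 20% improvement. The potency evidence is slim, so compare the fractions yourselves at several matched genome doses.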